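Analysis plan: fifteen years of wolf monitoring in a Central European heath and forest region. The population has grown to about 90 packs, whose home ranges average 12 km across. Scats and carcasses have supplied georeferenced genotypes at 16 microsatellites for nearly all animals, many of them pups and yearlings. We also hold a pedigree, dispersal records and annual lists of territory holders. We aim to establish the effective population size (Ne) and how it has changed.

We will tie the distance for removing close kin to territory size, thinning first-degree pairs only within 12 km. A wider limit seems safer, because sibship Ne varies inversely with sibling frequency. With nearly complete sampling, however, extending it to 25 km can depress the estimate by something like 40%. Support for this effect is limited and its cause unknown, so we will check it as follows.

1. We will divide the records into three five-year periods, each about one generation.
2. We will simulate pairs of known kinship from our allele frequencies to select a first-degree threshold, provisionally 0.45, and drop one member of each qualifying pair within 12 km.
3. We will run COLONY's full-likelihood method with the mating system our pedigree supports, keeping sample size of the same order as Ne.
4. We will repeat this at 6, 18 and 25 km, tabulating every estimate, confidence interval and sample size. Equally sized random subsamples will help reveal any effect of sample size alone. Trends will be read only at a fixed distance.
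5. We will compute demographic Ne = (kN − 1)/(k − 1 + V/k), where N counts territorial adults and k and V are the mean and variance of lifetime offspring that establish territories. Only completed lives will contribute. Because the population is growing, we will use each period's final years, which dominate its sample.
6. We will adopt the distance that best tracks this benchmark across periods. Where life histories are inadequate, pack number will stand in as a rough guide.
7. We will estimate linkage disequilibrium Ne within local genetic groups, each fitting inside a circle with a radius of twice the local mean dispersal distance, because pooling can make it several times too low. If FST is below about 0.2, we will sum the local values and check for rough agreement with the sibship result.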